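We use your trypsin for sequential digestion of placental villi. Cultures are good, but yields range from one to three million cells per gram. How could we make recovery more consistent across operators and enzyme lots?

Start by standardising how the tissue is prepared and weighed, then dose trypsin by activity. Some of that threefold range will be placental variation, and good cultures suggest your method is sound.

- Tissue handling is the likeliest operator difference. Fix the time from delivery, sample several regions, remove vessels, rinse and blot before weighing, and mince to 2 to 3 mm. A reference photograph helps everyone match.
- Equal weights of trypsin can differ in activity. Use each lot's certificate of analysis to match the units per gram in your best preps, checking that the assay units agree. Thaw single-use aliquots.
- Digestion needs a fixed volume per gram, shaking speed and duration. Three 30-minute rounds are a common starting point, timed from when the mixture reaches 37°C. Include DNase, since viscous digests trap cells.
- Collection losses add up, so standardise settling time and quench each harvest promptly with serum.

To locate the variation, count viable cells in each digest and after any gradient. Variable crude yields point to tissue or digestion, while steady crude yields with variable final recovery point to purification. If the last digest is still rich, add rounds until yield falls or stromal cells increase. With mild trypsin, early-gestation rhesus villi can release most of their usable trophoblasts in rounds four to eight. Your tissue and schedule may differ, so purify and plate each round separately once, then choose which to pool by yield, attachment and the proportion of cytokeratin 7-positive, vimentin-negative cells.

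Then have two operators process halves of one tissue sample with the same lot. Compare new and old lots likewise with one operator, and ask about reserving a lot that performs well.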